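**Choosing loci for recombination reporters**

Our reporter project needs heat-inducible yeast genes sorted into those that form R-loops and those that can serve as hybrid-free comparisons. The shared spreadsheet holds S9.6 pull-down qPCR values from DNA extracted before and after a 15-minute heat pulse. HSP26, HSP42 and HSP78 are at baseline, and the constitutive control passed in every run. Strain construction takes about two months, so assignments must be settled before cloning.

1. **Treat the baseline genes as unclassified.** Hybrids formed on sudden induction can escape this assay, probably by falling apart during extraction. A passing control elsewhere does not exclude that, so a supposedly hybrid-free reporter could form R-loops.
2. **Retest by R-ChIP, fixing before harvest.** Pulse cells expressing FLAG-tagged RNase H1, then add 1% formaldehyde for ten minutes at 37 °C. This traps the hybrid-binding enzyme in place. Quench, lyse, sonicate, recover with anti-FLAG beads, reverse the crosslinks and run qPCR.
3. **Include unpulsed cells, pulsed empty-vector cells and an intergenic amplicon.** A positive must exceed all three, because very active genes give nonspecific signal.
4. **Classify by percent input.** With 2% input, this is roughly 2 × 2^(Ct_input − Ct_IP). Housekeeping genes make poor denominators because heat can repress them.
5. **Keep assignments provisional.** The method's advantage is not established at every gene, occupancy is indirect, and active enzyme can clear some hybrids. Check that recombination in positive reporters rises in a THO mutant and falls with RNase H1 overexpression.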